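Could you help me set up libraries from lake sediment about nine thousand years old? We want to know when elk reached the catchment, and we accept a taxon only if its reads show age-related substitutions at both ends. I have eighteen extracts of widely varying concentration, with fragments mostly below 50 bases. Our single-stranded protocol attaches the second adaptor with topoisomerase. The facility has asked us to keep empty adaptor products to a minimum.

The usual remedy for dimers that cannot be separated by size is to put uracil in the first adaptor and digest with UDG and APE 1 before PCR. Here that could make you reject real elk reads, because UDG also recognises the deaminated cytosines that show their age. Having a copy already made is no guarantee: the second adaptor attaches to the original strand, and the copy still awaits fill-in when the enzymes act. The 3′ C-to-T signal can vanish with no warning from yield, insert size or mapping rate. Why the 5′ signal survives is unknown.

The first two steps matter most.

1. Buy a short first adaptor with a dSpacer, a stable mimic of an abasic site, at the position near the 5′ end where uracil would go.
2. Keep UDG out of the entire preparation. Omit APE 1 as well, since dSpacer reportedly suppresses dimers without it, and carry a blank to verify that.
3. Specify 5′ phosphorylation and HPLC purification. Topoisomerase probably turns unphosphorylated impurities into dimers.
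4. Dilute a plentiful extract in series to span your inputs. This will reveal where dimers emerge, as dSpacer is weaker than digestion at the lowest amounts.
5. Ligate the first adaptor to the denatured DNA and copy with a uracil-tolerant polymerase such as Taq.
6. Join the second adaptor and purify.
7. Fill the nick in the PCR mix for five minutes at 72°C before any denaturation. Amplify with an enzyme that also tolerates uracil.
8. Sequence shallowly and plot the two ends separately for an abundant taxon. Both should show rising C-to-T. Do not expect 3′ G-to-A, which comes from double-stranded preparations.

Support for the damage effect is narrow. To check it in your sediment, prepare digested and undigested aliquots of one extract before processing the core.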